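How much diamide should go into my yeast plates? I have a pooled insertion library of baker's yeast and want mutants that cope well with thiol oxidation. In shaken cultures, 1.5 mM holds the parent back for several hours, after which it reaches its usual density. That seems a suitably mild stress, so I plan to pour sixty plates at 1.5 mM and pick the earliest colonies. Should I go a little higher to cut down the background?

Try lower first. Diamide can prevent colonies at doses that only delay a liquid culture, probably because crowded cells use it up together, while diffusion keeps resupplying it to isolated cells on agar. For heat-shocked *Bacillus subtilis*, the gap can be about tenfold. That ratio may not hold for yeast, so check by spreading your real inoculum on fresh plates at 0, 75, 150, 225, 300, 600 and 1,500 µM. Choose a dose giving separate colonies without tiny satellites around them. Refine in small steps before pouring sixty, because a twofold error either way can spoil the selection.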